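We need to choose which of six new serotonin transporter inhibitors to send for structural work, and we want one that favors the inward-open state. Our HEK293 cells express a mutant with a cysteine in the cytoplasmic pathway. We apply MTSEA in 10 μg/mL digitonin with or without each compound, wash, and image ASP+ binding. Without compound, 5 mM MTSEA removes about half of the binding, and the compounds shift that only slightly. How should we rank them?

Loss of binding is the product of how many transporters were modified and how much modification impairs each one. Your halfway loss may therefore reflect limited entry of MTSEA, which can occur at millimolar concentrations even though it is considered permeant. That could hide real differences among your compounds, so settle access before ranking them.

1. Keep binding as your readout, since uptake collapses in permeabilized cells. Image 10 μM ASP+ at the plasma membrane, exclude the cell interior, and subtract the signal remaining with 10 μM fluoxetine.

2. Without compounds, apply 1 μM to 5 mM MTSEA for five minutes at 0, 10, 15, 25, and 40 μg/mL digitonin, going higher if inhibition keeps rising. Wash, assay, and normalize to reagent-free cells at each dose. This step matters most. Do not assume the larger MTSET can substitute, because it may fail even in permeabilized cells.

3. Select the lowest dose giving maximal inhibition with binding preserved. Detergent alone should nearly abolish APP+ accumulation while leaving roughly half or more of the ASP+ signal, confined to the membrane. Believe a partial effect only if it plateaus with both detergent and reagent.

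4. Test the parent lacking the cysteine at that dose. Some inhibition is acceptable if it develops far more slowly, for example a hundredfold.

5. Repeat the MTSEA curves with each compound present only during modification, then wash into one common assay buffer. Use compound-treated wells without MTSEA to confirm washout.

6. Calculate k = ln(2)/(t × IC50), using 300 seconds and molar IC50, and divide by the compound-free value.

7. Include reference ligands. Expect citalopram to slow modification and serotonin with NaCl to speed it, each by very roughly twofold. The evidence for those sizes is narrow, so check them at your position.

Rank the compounds by their rate ratios. The greatest acceleration marks your best candidate, because faster modification suggests a more open cytoplasmic pathway.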